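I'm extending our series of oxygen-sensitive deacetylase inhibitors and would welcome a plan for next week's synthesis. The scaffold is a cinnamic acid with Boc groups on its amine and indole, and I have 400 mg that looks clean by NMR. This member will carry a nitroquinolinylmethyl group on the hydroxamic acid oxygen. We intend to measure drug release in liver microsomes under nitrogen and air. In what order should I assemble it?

Prepare the alkoxyamine first, through N-hydroxyphthalimide, and join it to your acid using PyBOP and triethylamine in THF. A yield of 60–90% is a reasonable expectation. Finish with Boc removal, purification and an HPLC check for unmasked drug.

Had you chosen 1-methyl-2-nitroimidazol-5-ylmethyl, I would advise alkylating the protected hydroxamic acid, because that mask's hydroxylamine is too unstable to depend on. The problem does not extend to every nitroaromatic group. Your nitroquinolinylmethyl reagent couples well, so the conventional sequence suits it and leaves no doubt about attachment through oxygen.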